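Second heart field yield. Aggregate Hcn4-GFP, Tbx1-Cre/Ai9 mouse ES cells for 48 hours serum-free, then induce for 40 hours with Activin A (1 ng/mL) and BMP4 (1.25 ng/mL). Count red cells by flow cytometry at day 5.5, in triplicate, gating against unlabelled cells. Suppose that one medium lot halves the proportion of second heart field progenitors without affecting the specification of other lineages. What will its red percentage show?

The red percentage should fall to roughly half that obtained with a normal lot. Tbx1-driven Cre permanently switches on tdTomato from the Ai9 allele, so red cells are those that have expressed Tbx1 and their descendants. In these aggregates, that is the readout for the second heart field, while Hcn4-GFP marks first heart field cells.

Tbx1 is also expressed in head muscle progenitors, however. If the lot spared those cells and they made up much of the red gate, they would cushion the fall. The arithmetic shows how many it would take. If a tenth of the red cells belonged to unaffected lineages, the result would be 55% of control instead of 50%. They would have to make up half of the gate to bring it up to 75%.

A population that large is unlikely with this induction and timing. The Activin A and BMP4 pulse directs cells towards cardiac mesoderm, and day 5.5 corresponds roughly to the cardiac crescent or early heart tube stage. Head muscle commitment comes later in the embryo, and skeletal muscle generally takes longer to emerge in culture. At this early point, the Tbx1-positive mesoderm that could eventually form branchiomeric muscle is largely part of the same cardiopharyngeal pool as the second heart field. There is little reason to expect a large, separate group of muscle precursors to keep the count up.

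The straightforward reading therefore holds. If a normal lot gives, for illustration, 10% red cells, the poor lot should give about 5%, perhaps slightly more. With ordinary variation between replicates, triplicate flow measurements should show that roughly twofold drop clearly.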